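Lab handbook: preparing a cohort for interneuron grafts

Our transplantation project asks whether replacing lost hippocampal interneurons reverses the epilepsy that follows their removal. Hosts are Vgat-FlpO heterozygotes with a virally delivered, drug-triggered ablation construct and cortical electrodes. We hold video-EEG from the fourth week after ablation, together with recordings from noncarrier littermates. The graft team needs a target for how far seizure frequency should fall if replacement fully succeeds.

Seizure counts from operated Vgat-FlpO carriers can include many events that owe nothing to ablation. In an affected colony, half or more may seize without it, at rates resembling those weeks after cell loss. A target based on noncarriers could therefore greatly overstate what there is to reverse. Evidence for this background is limited, so establish it locally first.

1. Randomize carrier littermates to ablation or control treatment after identical surgery. Include construct-bearing carriers given vehicle and reporter-bearing carriers given the trigger. These groups matter most, because they share the hosts' genotype and surgical injury.

2. Wait two weeks, then record at least seven days of continuous video-EEG before ablation. Normal behavior during handling does not exclude seizures. At r seizures daily, the chance of recording none in T days is exp(−rT), and clustering raises it, so extend the baseline when events are rare.

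3. Record through ablation and for at least four further weeks, keeping the weeks separate. Severe early clusters may give way to a small late excess, and pooling would exaggerate the lasting effect.

4. For each week, subtract the mean change from baseline in control carriers from that in ablated carriers. Use seizures per day, since the proportion seizing may already be high.

5. Check that control rates are stable and whether baseline frequency predicts the response. Drift or unbalanced groups could later pass for a graft benefit.

6. Base the target on the excess from step 4 at the time grafts will be assessed, extending the recording as needed. If that excess is indistinguishable from zero, there is no demonstrated ablation effect to rescue. Early prolonged seizures may also contribute to later ones, so replacement may not remove it all.

7. Describe hosts with baseline seizures as having, at most, epilepsy worsened by ablation. Our existing files cannot separate ablation from susceptibility, even with histology, and should not set the target.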